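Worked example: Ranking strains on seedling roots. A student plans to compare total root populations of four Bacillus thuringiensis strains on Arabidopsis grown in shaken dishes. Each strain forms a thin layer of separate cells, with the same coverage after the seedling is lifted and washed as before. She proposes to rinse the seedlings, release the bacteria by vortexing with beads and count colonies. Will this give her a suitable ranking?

A root count is produced by lifting a seedling from its culture, washing away free cells, and plating the bacteria that remain. It represents total load when little of the root population is lost along the way and the recovered cells are fully dispersed.

The first condition can fail with aggregating B. thuringiensis, whose thick biofilms can mostly shear off during handling. Rinsed counts probably underrate such strains, and the shed material then needs to be counted. Here, however, every strain forms a thin layer that stays in place through washing. There is no bulky coat to recover, and the usual procedure is appropriate.

The student should rinse all seedlings gently and identically in fresh medium, measure the roots, and vortex each in a known volume. After a routine microscope check of the suspension, she plates serial dilutions. Colonies multiplied by the dilution factor and by the ratio of suspension volume to plated volume give CFU per root. She divides by root length and ranks the four strains on their replicate means.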